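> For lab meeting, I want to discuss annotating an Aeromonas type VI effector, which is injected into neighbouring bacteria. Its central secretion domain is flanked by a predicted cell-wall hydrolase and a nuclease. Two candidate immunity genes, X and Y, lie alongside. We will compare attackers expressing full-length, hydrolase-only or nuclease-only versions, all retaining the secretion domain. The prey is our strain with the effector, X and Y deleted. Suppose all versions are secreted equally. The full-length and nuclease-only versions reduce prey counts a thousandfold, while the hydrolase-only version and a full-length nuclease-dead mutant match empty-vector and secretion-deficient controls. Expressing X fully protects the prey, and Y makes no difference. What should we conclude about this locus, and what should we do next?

The positive results are straightforward. Killing follows the nuclease domain, disappears when its active site is disabled, and is prevented by X. This strongly supports a nuclease toxin with X as its immunity protein.

The tempting extension is that the hydrolase is inactive and Y is dispensable. Poor secretion cannot explain the negative result, since all versions are secreted equally. A truncation artefact is unlikely, because the full-length nuclease-dead protein also fails. Masking by the stronger toxin is excluded by that same mutant, and nuclease killing shows that the full-length protein enters prey.

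The prey itself remains. It was chosen as a sensitised target, but it is also the producer strain, with the producer's cell wall and all its other defences. Deleting X and Y removes only the neighbouring candidates for protection. DNA is much the same substrate in any bacterium, whereas peptidoglycan varies in cross-linking and chemical modification. From general knowledge of these systems, envelope repair responses and immunity genes elsewhere can also blunt wall-targeting toxins. A hydrolase that works against competitors could therefore be harmless to this strain.

If so, Y had no damage to prevent, and its lack of effect says nothing about its function. Complete protection by X would likewise be expected whether or not the locus encodes a second toxin and immunity pair. Intrinsic resistance is only a possibility, but these results cannot distinguish it from an inactive domain, and repeating them in the same prey would not help.

The locus should be annotated as encoding a nuclease effector with immunity protein X, leaving the predicted hydrolase and Y functionally unresolved. The next experiment is to test the existing nuclease-dead attacker against a few unrelated Gram-negative prey, including E. coli, alongside a version with both active sites disabled, so that killing by other Aeromonas effectors is not credited to the hydrolase. If those effectors overwhelm the comparison, it should be run in an attacker lacking them. Any prey showing hydrolase-dependent killing then becomes the proper host for testing protection by Y.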